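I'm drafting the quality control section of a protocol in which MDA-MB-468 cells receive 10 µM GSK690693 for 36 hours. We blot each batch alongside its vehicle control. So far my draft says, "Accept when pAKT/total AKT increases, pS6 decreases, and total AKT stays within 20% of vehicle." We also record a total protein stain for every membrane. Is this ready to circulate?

Two clauses need changing first, especially the 20% window. Long exposure to an ATP-competitive AKT inhibitor can deplete total AKT, so a properly treated batch could fail it. AKT also stays level in some settings, so don't make depletion compulsory.

The ratio clause is unreliable because loss of its denominator can mimic a pAKT increase. Moreover, although this drug class usually raises pAKT, GSK690693 reportedly lowers it in some cells. Whether that reflects the compound or the cell type is unclear, so check yours.

1. Perform about three independent 36-hour pilots with replicate vehicles, adding pPRAS40 and a viability assay.
2. Normalize every band to its lane's protein stain, then divide by the corresponding vehicle value.
3. Record the direction of pAKT, and choose downstream limits that accept treated pilots while rejecting one vehicle compared with another.
4. Freeze those limits before gathering phenotype data.

Then circulate this version: "Accept when normalized pS6 falls below the pilot limit, supported by reduced pPRAS40, and the stain shows even loading. A decrease in total AKT does not disqualify a batch."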